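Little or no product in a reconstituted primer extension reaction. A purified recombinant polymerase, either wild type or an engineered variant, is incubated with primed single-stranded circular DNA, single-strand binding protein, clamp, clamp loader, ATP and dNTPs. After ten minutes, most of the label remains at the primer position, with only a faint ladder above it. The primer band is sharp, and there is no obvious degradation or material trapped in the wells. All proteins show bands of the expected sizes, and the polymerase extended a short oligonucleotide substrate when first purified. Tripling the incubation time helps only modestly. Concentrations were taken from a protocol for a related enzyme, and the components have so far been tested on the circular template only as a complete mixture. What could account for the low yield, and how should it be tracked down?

Failed clamp loading is my best bet, followed by inhibition from the borrowed salt or binding protein concentrations, then polymerase that has lost activity.

In one experiment, retest wild type on the oligonucleotide in the current buffer, and on the circle alone, with binding protein, with clamp, loader and ATP, and with everything.

Failure on the oligonucleotide calls for the original buffer, then fresh dNTPs or enzyme. If binding protein inhibits the complete reaction, titrate it down. If clamp and loader add nothing, preload for five minutes with fresh 1 mM ATP, 8 mM magnesium and about 50 mM salt, titrating both proteins before replacing them. If everything stays weak on the circle, try three and ten times more polymerase.

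A commercial polymerase provides a useful check that the primer is actually annealed.

If only a variant lacking clamp-binding motifs stays weak, try omitting the clamp. PCNA can inhibit human Polη missing all three such motifs, probably by obstructing the primer end, though other polymerases may differ.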